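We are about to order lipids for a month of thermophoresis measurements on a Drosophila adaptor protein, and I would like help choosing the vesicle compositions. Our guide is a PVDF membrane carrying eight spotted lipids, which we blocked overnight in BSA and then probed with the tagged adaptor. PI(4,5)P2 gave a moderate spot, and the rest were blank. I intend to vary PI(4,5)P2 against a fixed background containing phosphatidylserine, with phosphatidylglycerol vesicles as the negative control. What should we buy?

An order placed now could build real ligands into both your background and your negative control. Blocking before probing can wipe out binding signals, so those blanks are unreliable. Repeat the panel first. Add the adaptor at 1–5 µg/mL to fresh 3% BSA in PBS with 0.1% Tween 20, then rock a newly spotted, dried, unblocked membrane in it for 1.5 hours. The effect is not well characterized, so image a pre-blocked copy beside it, with equal probing time. Then buy every lipid that lights up, and test each in separate vesicles.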